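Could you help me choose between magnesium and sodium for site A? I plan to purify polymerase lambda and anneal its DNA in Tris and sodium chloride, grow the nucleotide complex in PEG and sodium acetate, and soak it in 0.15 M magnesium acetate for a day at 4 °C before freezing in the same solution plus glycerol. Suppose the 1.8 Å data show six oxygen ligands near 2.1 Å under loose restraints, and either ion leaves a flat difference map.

Build magnesium. Sodium and magnesium ions have the same number of electrons, so the flat map cannot separate them, but the geometry can. Six oxygens near 2.1 Å fit magnesium, whereas sodium usually sits near 2.4 Å.

A mixed calcium/magnesium model deserves testing when polymerase crystals are grown in concentrated calcium, which can persist at site A through a cold soak. None of your solutions contains calcium, so the ordinary assignment from density and geometry applies. Confirm that the metal's B-factor resembles those of its ligands, and finish the refinement with magnesium.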